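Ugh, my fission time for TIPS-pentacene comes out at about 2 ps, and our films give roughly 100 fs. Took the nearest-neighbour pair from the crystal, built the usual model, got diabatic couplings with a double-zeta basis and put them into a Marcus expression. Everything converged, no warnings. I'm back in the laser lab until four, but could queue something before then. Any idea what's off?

My best bet is missing or underestimated charge-transfer (CT) mixing. A twentyfold rate error needs only a factor of 4.5 in coupling. Check these in order:

- If you used the direct singlet to triplet-pair coupling, add both CT states, since they mediate most of it.
- If they are included, vacuum energies put them too high. Lower them by 0.2 to 0.5 eV and rediagonalise your existing Hamiltonian.
- Classical Marcus theory can underestimate downhill rates. Try Marcus-Levich-Jortner with a 0.17 eV mode and an experimental driving force, roughly 0.1 eV.

Before four, queue the dimer with both CT states and dielectric screening (ε about 3), plus a triple-zeta copy to test the orbital tails. Getting within a factor of three is good, because rate theory is marginal at 100 fs. Doing better calls for vibronic dynamics.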